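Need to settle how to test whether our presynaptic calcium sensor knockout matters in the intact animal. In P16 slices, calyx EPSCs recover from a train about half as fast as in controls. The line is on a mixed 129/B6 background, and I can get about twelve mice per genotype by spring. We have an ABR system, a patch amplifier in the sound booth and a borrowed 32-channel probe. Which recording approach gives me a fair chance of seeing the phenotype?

I'd use the patch amplifier for juxtacellular recordings from the MNTB. The complex waveform gives you the calyceal prespike, the EPSP and the postsynaptic spike, so you can separate transmission from changes upstream. Expect a smaller effect than in slices, because release probability is lower in vivo.

Your background could hide the phenotype. In 129/B6 hybrids, fast spontaneous firing probably keeps the synapse tonically depressed, so sound adds little depression to recover from. Your mix may differ, so first measure spontaneous rates and depression in a few wild types. If cells below about 20 Hz are rare, plan on electrical stimulation for spring and start backcrossing to C57BL/6J.

Record at 30 to 60 days, since both backgrounds can carry hearing loss alleles, with littermate controls and blind to genotype. Use ketamine/xylazine at about 100/10 mg/kg, hold the animal at 37 °C, and approach ventrally with 5 to 7 MΩ pipettes filled with Ringer's solution. Sample at 50 kHz or more, with enough headroom to avoid clipping.

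- Drive each cell with contralateral noise bursts of 400 ms at about 80 dB SPL, aiming for roughly 150 Hz sustained.
- Follow with a brief probe at gaps from 20 ms to 2 s, with about 20 repeats and 5 s between trials.
- Make recovery of EPSP slope your primary measure, with prespike-to-spike delay and failures as secondary ones.
- Aim for three to five cells per mouse, and account for animal and firing rate in the analysis. Compare genotypes separately below and above 20 Hz spontaneous rate, as quiet cells tell you most.

If sound produces too little depression, stimulate the afferents electrically at the midline at 300 to 600 Hz. This bypasses the cochlea and comes closest to your slice protocol, though spontaneous firing continues.

Run a short ABR in each mouse to check thresholds and wave I, but don't take normal later waves as evidence against a phenotype. The probe is better saved for downstream questions, since the calyx's safety margin can keep spiking normal despite smaller EPSPs.

Before committing the cohort, repeat the slice experiment at your recording age, at 35 to 37 °C in 1.2 mM calcium with background stimulation. That tells you which rates and gaps to target. Learn the surgery on spare wild types, because early yields are usually low.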